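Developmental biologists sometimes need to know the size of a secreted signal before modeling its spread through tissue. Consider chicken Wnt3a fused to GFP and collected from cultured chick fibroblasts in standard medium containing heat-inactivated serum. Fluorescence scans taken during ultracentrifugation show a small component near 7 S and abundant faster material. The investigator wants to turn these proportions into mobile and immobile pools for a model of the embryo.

These proportions partly describe the culture recipe, so they cannot be transferred directly to an embryo. Wnt3a sediments near 7 S when bound to afamin from serum. Holding serum at 56 °C apparently damages this carrier, leaving high-molecular-weight forms predominant. Those forms account for around half the signal even without heating.

Measure the recipe's contribution first. Divide one serum lot into an untreated portion, a heated portion, and a heated portion supplemented with purified afamin, and then culture the cells in each. Centrifuge the media without concentrating them or adding detergent. Fit c(s), standardize to water at 20 °C, and divide each region's area by the total. A 7 S share that falls with heating and recovers with afamin reveals dependence on the carrier. The chicken protein needs this test because the expectations rest chiefly on mouse Wnt3a.

Large also need not mean permanently immobilized or inert. Such assemblies appear capable of signaling, and binding proteins can disperse them. Test this by co-culture with cells secreting the Frizzled8 cysteine-rich domain, looking for signal to move to about 6 S.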